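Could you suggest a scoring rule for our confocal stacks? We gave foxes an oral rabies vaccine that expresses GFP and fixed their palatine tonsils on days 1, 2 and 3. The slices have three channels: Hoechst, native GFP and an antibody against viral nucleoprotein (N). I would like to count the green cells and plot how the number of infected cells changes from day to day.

Let N define infection. GFP and N coincide in fox tonsils on day 1, but from day 2 N accumulates and some strongly stained cells lack GFP. Counting green cells would therefore shortchange the later days.

Find foci in the N channel. Count every nucleated cell whose cytoplasmic N exceeds a threshold set from unvaccinated and secondary-only controls, and divide by the whole volume surveyed. Record GFP afterward. The evidence for the mismatch is only qualitative, so report the fraction of N-positive cells lacking GFP on each day.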